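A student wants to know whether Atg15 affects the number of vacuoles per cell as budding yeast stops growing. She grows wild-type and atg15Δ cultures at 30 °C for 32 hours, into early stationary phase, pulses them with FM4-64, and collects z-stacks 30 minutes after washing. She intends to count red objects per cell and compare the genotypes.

**1. Will her counts measure vacuole number?**

They will not. Thirty minutes suits log phase, but delivery is much slower in early stationary phase, so dye in transit can resemble small vacuoles.

**2. What chase should she plan for wild type?**

She should allow about 3 hours.

**3. Can atg15Δ simply get the same?**

She must check, because this mutant, like pep4Δ, is often incompletely labelled then. She should try 3, 4 and 5 hours, choosing the shortest giving rims that match transmitted light. Longer chases are unproven, so counting may require an independent marker.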